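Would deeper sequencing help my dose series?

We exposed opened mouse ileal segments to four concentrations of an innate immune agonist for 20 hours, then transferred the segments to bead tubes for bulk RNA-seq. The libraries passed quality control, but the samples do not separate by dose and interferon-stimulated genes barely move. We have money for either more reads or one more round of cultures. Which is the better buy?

Accepted answer: Buy new cultures, and sequence what falls off the tissue too. Ileal explants shed villi, which can hold the whole detectable response. Extra reads cannot recover transcripts discarded with the medium.

Pellet each well's medium and cold PBS rinses, starting with 500 × g for five minutes at 4 °C. Those settings are unvalidated, so confirm villus recovery microscopically. Lyse immediately, check RNA integrity, and prepare separate pellet and wall libraries. Match Peyer's patch status across doses within each mouse, since stronger responses in villi from patch-bearing segments could distort your curve.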